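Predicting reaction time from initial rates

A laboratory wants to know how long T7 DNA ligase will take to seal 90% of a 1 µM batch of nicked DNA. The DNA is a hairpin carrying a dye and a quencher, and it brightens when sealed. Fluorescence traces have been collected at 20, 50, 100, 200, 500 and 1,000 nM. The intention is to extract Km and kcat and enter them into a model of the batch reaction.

Two of these concentrations exceed roughly 300 nM, where a molecular beacon's fluorescence may begin to lag behind ligation. Fitting delayed signals should lower both Vmax and Km, making the predicted batch time too long. An added inhibition term would build a false Ki into the model.

Examine the traces for lags or declining rates, and retain only concentrations safely beneath them. The 300 nM guide rests on one beacon and enzyme, so the limit must be located for each assay. Fill in the series to about eight concentrations between 10 and 225 nM, even if that reaches only twice Km.

Divide initial slopes by the difference between the sealed and nicked calibration slopes, fit v = Vmax[S]/(Km + [S]), and take kcat = Vmax/[E].

The prediction at 1 µM is then an extrapolation. Check it with urea-gel time courses on end-labelled, quencher-free substrate across the range, calculating product as fraction ligated times substrate concentration. Substrate inhibition deserves consideration only if those rates also decline.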